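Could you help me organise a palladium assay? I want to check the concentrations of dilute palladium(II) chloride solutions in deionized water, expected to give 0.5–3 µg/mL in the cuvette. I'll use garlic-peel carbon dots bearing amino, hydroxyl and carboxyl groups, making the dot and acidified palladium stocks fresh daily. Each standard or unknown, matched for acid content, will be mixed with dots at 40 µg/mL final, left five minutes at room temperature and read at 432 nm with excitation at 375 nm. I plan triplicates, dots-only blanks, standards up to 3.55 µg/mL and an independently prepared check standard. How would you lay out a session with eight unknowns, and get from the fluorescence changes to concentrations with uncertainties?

If your results were wrong despite a good curve and check standard, I would look first at the unknowns' bottles. Palladium(II) stored in unacidified water can hydrolyse and deposit, which fresh standards cannot reveal. That could matter for aged solutions, but should be minor for ones freshly made from acidified stock. Acidify any older samples in their original bottles and confirm that their readings are stable with time. Match chloride along with acid, since it affects palladium binding.

Palladium could also absorb the excitation light, but at roughly 30 µM or less its absorbance should be only about 0.01 at most. The standards share that small effect, so it won't bias you.

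Your plan should work as it stands. Warm up the instrument, fix its settings and use one dot stock throughout. Prepare separate triplicate mixtures at 0, 0.25, 0.5, 1, 2, 3 and 3.55 µg/mL, stating whether that means Pd or PdCl₂. Add 24 unknown mixtures, three mid-range checks and three extra acid-matched dot blanks, making 51, plus a solvent blank. Run three blocks, each containing one replicate of everything in shuffled order, with dot blanks at both ends. Add dots at one-minute intervals and read each mixture at five minutes, which takes about an hour.

Subtract the solvent background, calculate y = F₀/F using each block's dot blanks, and fit y = a + bC. Use weighting if scatter grows with concentration, or a curve if the residuals bend. For a straight line, each unknown is (mean y − a)/b. Its unweighted standard error is (s/b)√[1/3 + 1/n + (C − C̄)²/Sxx], where s is the residual standard deviation, n the number of calibration readings, C̄ their mean concentration and Sxx their summed squared concentration deviations. Multiply the result and error by the dilution factor, combine relative stock and volume uncertainties in quadrature with the relative error, and report about twice the combined uncertainty for 95% coverage. Accept the session if the check agrees within its uncertainty.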